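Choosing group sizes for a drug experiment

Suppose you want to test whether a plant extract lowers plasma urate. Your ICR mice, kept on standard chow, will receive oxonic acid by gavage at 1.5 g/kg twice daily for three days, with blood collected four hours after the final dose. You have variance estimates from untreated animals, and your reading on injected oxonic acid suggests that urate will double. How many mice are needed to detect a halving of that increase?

Pilot the induction regimen before calculating group sizes. This oral schedule can leave ICR mice near saline urate levels at four hours, apparently because uricase inhibition is incomplete. A calculation borrowed from injections may therefore power the experiment to halve an increase that never occurs.

Compare saline, inhibitor, inosine and the combination, using 1.5 g/kg inosine per dose. Sample about one, two, four and eight hours after the last gavage to catch any early peak. Expect the combination to reach only about 120 µM, the bottom of the normal human range.

For a regimen that works, let d be half its rise above saline and s the standard deviation among induced mice. You need roughly 16s²/d² mice per group for 80% power at a two-sided 5% level.

A precursor is not always necessary. In Kunming mice, oral potassium oxonate alone at 250 mg/kg daily for seven days can raise urate, alongside kidney injury. Evidence is thin and laboratories disagree, so take both d and s from your own animals.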